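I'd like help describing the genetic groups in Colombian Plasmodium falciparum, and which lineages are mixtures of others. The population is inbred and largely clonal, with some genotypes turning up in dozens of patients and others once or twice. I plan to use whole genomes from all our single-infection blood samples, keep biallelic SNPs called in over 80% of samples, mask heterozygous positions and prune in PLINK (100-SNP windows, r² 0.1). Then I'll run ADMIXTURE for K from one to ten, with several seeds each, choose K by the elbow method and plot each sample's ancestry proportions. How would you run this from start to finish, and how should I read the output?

I start from what ADMIXTURE was built for: unrelated individuals from outbred populations, each an independent draw from ancestral allele frequencies. Here, a clone found in forty patients is one genome counted forty times. The model gains greatly by giving it a private component, so it looks pure even if it arose from a recent cross. Rare lineages get painted as mixtures of common ones, even when they are the parents. With dozens of copies against singletons, I expect this to dominate. Pruning removes SNPs rather than duplicate genomes, and seeds and the elbow will reproduce the same bias.

So I would keep your call filters, treat genotypes as haploid, and first estimate identity by descent on unpruned SNPs with hmmIBD. I'd group near-identical samples, at roughly 0.99, keep the best-covered representative of each, and recalculate allele frequencies and relatedness. Only then would I prune and run ADMIXTURE across K and seeds, repeating with close relatives thinned and projecting the remaining samples afterwards.

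As planned, your plot would largely reflect clone abundance. I'd define groups from the relatedness network, report their counts separately, and treat even the corrected bars as descriptive. I'd call a lineage a mixture only when its chromosomes are mosaics of long segments shared with plausible parents.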